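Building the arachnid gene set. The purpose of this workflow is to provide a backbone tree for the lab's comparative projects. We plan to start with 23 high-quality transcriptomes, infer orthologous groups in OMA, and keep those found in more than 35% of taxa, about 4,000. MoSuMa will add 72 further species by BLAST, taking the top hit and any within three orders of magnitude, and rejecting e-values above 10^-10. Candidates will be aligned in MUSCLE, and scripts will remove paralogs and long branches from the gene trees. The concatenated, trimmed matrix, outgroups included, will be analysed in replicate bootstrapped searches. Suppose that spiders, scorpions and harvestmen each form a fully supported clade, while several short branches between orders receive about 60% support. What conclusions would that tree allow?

The first consideration is whether adding 72 species by BLAST could introduce enough wrong genes to shape the tree. A top hit can be a paralog when the true ortholog is missing from a transcriptome, and the ancient genome duplication shared by spiders and scorpions supplies such copies. However, the searches start from OMA-defined groups, and the candidates are then screened on gene trees. Some errors will survive, but creating a false, fully supported order would require many genes to favour the same wrong grouping over a substantial true signal. Scattered misassignments among about 4,000 groups are unlikely to do that, particularly for three orders independently established by morphology. They could contribute to conflict on short branches, which are already showing weak support.

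A second consideration is that bootstrap values measure consistency across resampled sites, so systematic effects such as long-branch attraction can produce confident errors. Again, little bias is needed to rearrange a very short, ancient branch, whereas much more is needed to overturn the long stem of an order. This calls for caution about the placement of fast-evolving lineages, but gives little reason to doubt these three clades. Agreement between replicate searches would show that the search is stable, without adding independent evidence for the weak nodes.

The tree therefore supports the monophyly of spiders, scorpions and harvestmen as sampled, while leaving the relationships at about 60% unresolved. Those short branches are compatible with rapid early divergence, although they cannot distinguish it from eroded signal or conflicting gene histories, and they do not demonstrate simultaneous splitting. The tree is a usable backbone for comparisons that depend on the well-supported clades. For questions that depend on branching order between orders, such as how often a trait arose, the weak nodes should be collapsed or the analysis repeated across the bootstrap trees, retaining the conclusions that hold throughout.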